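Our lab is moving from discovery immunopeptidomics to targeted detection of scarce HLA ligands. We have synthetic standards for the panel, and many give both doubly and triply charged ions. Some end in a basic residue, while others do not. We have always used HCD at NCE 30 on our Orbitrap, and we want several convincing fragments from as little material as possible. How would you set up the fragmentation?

Give each charge state its own energy, and expect some to need only about half your usual value.

Add up each peptide's Arg, Lys and His residues, regardless of position. Do not include the N-terminal amine. An ion carrying more charges than that sum is overcharged, which predicts a low optimum better than the C-terminal residue does. The surplus proton is thought to move along the backbone and assist cleavage. Keep these ions, as they are often your brightest.

For a short, overcharged 3+ ion, begin in the mid-teens. For ions that are not overcharged, begin at 26 to 30. Resist splitting the difference to secure several fragments. Even the fifth strongest can peak in the mid-teens, and pushing until the precursor disappears may sacrifice long fragments.

Then test your standards, taking the overcharged ions first.

1. Pool them for infusion so that no isolation window contains two precursors.
2. Step each charge state from NCE 4 to 42 by twos, collecting five scans per value in random order. Keep the low end, or you may miss the peak.
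3. Retain fragments spanning three residues or more, and drop precursor-derived peaks.
4. Average the scans, sort the fragments at each value, and pick the energy where the fifth has its greatest absolute intensity.
5. Check for a fall on either side, then divide this score by the score at 30. The benefit is clear at 1.5 or above, provided a one-sided Welch's test gives p below 0.05.
6. Check which charge dominates during LC-MS, and acquire reference spectra at its chosen energy.

Adjacent charge states can differ by around ten units, but that figure is too weakly established to replace your own sweep. These starting values apply to an Exploris 480, so remeasure on other models. Individual tuning won't transfer to wide-window DIA, where precursors share one setting.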